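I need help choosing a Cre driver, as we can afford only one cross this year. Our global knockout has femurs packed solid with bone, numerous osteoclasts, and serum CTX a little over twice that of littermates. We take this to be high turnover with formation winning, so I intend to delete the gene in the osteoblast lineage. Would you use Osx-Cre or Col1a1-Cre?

Choosing either now could cost you a year in the wrong lineage. CTX can reach that level when osteoclasts remove almost nothing, probably because there are so many of them. A CTX/TRAcP 5b ratio cannot safely decide it, as your deletion might also impair TRAP secretion.

Test the cells before ordering mice. With the marrow filled, collect spleens from about six young knockouts and six littermates. Culture one million splenocytes per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding on alternate days. Allow seven days on mineral and longer on bone slices. Divide resorbed area, and medium CTX from the slices, by multinucleated TRAP-positive counts from parallel wells. Then compare the confidence interval of the knockout/control ratio with a margin preset from control variability.

If osteoclasts form but the interval falls below the margin, choose an osteoclast driver. If it straddles the margin, add animals. An osteoblast driver becomes reasonable when the interval clears the margin on bone and calcein labeling shows faster formation.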